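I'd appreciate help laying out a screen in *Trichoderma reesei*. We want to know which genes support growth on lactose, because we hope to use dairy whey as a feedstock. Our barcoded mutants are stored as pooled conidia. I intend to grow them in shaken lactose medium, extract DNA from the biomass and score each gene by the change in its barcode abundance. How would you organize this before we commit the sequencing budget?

Spend a little of the budget on choosing the culture format. In the related *T. atroviride*, fitness against the starting pool (T0) hardly correlates between liquid mycelial replicates, at about 0.1, while new conidia from agar reach about 0.6. Whether *T. reesei* behaves likewise is an open question. The cause is also unknown, and plates might lose some of their lead when one medium is scored against another.

1. Confirm that your strain sporulates on lactose agar and on matched glucose agar, which will be your control.
2. Divide one conidial pool among all cultures, and prepare T0 identically for both formats. Grow it for 48 hours in potato dextrose broth supplemented with amino acids, nucleic acids and vitamins, then collect the mycelium.
3. Inoculate lactose and glucose in triplicate, both in liquid and on agar, making twelve cultures.
4. Harvest liquid mycelium at 48 hours and new conidia from agar after 84 hours at 28 °C. These are *T. atroviride* conditions, so adjust them if your strain requires it.
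5. Sequence the barcodes and calculate lactose-versus-glucose scores. Compare the formats on replicate correlation, scatter and depletion of mutants known to grow poorly on lactose. Scatter matters because a wider range of scores can raise correlation without reducing error.
6. In the full screen, require log2 fitness below −1.5 and a t-statistic below −3 against both T0 and glucose, and make sure known pathway mutants pass.

Step 5 decides where the money goes. Should both formats look poor, try larger inocula, deeper sequencing and more than three biological replicates, then repeat the pilot, since those remedies are unproven here. Should both look equally good, use liquid, which is closer to your whey process. Should plates keep a clear lead, run the screen from spores to new spores on agar.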